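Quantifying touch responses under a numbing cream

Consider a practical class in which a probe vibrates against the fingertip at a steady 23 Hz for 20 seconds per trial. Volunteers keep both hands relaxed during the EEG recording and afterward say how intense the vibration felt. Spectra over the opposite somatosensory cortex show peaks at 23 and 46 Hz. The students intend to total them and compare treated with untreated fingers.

Totaling the peaks is appropriate. Harmonics become suspect when people continuously rate a stimulus cycling near 0.1 Hz, because the task repeats in step with it and can add peaks. In that setting, one uses the fundamental alone unless the harmonics survive without rating.

This vibration is far faster, and the judgment comes afterward, so no synchronized reporting contributes at 46 Hz. Subtract the mean amplitude of nearby noise bins from each peak, add the two corrected amplitudes, and compare treated and untreated fingers within each volunteer.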